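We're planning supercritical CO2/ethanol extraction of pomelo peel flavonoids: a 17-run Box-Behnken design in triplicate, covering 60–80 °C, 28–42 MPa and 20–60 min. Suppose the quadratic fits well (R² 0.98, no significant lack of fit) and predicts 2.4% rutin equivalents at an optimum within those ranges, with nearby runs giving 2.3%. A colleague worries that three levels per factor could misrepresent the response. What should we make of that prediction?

Three levels per factor are enough to estimate quadratic curvature, so they would mislead you mainly if yield had a sharp peak or dip between settings. That is unlikely over these ranges, where solvent density, solubility and extraction progress change smoothly. Your replicated runs show no significant lack of fit, and the optimum lies within the tested ranges. Most usefully, nearby runs already give 2.3%, so the model is adding only 0.1 percentage point to something you have measured. Accept the prediction as a sound estimate of about 2.4% rutin equivalents, and take those conditions forward to the usual confirmation run without adding more levels.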